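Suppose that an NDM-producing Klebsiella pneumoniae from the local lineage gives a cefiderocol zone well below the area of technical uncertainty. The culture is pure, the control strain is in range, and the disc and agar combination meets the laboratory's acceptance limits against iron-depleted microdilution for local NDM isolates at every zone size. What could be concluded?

Degraded discs would give small zones, but the control result excludes them.

The case resembles one where an indirect test misplaces samples near a cut-off. Cefiderocol discs can falsely indicate resistance in these organisms, even below the uncertainty area, so confirmation in broth is normally required. The error probably depends on the particular strains, discs and agar being brought together.

This laboratory's verification covers exactly that combination, including small zones. Acceptance means at least 90% categorical agreement, with no more than 3% of susceptible isolates called resistant, and those are the conditions under which a small zone can be trusted alone. The isolate should be reported as resistant from the disc, with the method stated and no further test.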